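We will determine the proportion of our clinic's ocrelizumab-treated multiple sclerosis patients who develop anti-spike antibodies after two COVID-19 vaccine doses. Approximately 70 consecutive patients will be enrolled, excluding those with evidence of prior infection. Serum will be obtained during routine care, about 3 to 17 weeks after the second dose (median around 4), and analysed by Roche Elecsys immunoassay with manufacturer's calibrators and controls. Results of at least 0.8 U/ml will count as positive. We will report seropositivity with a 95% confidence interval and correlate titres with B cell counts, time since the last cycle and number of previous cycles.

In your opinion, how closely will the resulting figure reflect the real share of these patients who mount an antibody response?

Let's put the sampling window beside the antibody kinetics. By three weeks after dose two, most patients who will respond have done so, and our median of four weeks is near the peak. Could the late samples have faded below the cutoff? If we assume a rough half-life of one to two months, waiting until week 17 costs about three- to eightfold. That would reclassify only people peaking below roughly 2 to 6 U/ml. This assay also favours maturing, high-affinity antibody, so its readings often fall more slowly.

Weak responses are common on ocrelizumab, so let's be generous. If a fifth of our 70 patients are sampled late, and a fifth of those have faded out, we lose about three people, or four percentage points. Sampling uncertainty is already about 11 to 12 points either way.

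We might also admit someone with an unrecognised earlier infection, but after screening that should add very few positives. Assay saturation affects high titres without changing who counts as positive.

We should therefore get a good estimate of the share mounting a detectable anti-spike response, within roughly 12 points, with timing causing at most a small underestimate. Differences in B cell depletion should matter far more than the day of sampling.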